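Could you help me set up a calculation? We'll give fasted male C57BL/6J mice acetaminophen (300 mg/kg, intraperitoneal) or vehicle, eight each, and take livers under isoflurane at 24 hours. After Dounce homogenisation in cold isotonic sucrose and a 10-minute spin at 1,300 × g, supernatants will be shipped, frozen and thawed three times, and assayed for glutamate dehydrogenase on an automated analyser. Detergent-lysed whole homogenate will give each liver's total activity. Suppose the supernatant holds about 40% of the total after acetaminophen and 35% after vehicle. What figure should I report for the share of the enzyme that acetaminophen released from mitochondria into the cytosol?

I'm tempted to subtract 35% from 40%, but first I need to know whether this supernatant is cytosol. A low-speed spin followed by freezing and an analyser reading is a routine suited to serum or plasma, where cells pellet and relatively few mitochondria remain. Liver homogenate is full of mitochondria, and gentle homogenisation in isotonic sucrose keeps them intact. Ten minutes at 1,300 × g removes nuclei, debris and some heavy mitochondria, but leaves many suspended. Three freeze-thaw cycles will then rupture them, releasing their matrix glutamate dehydrogenase.

Could that be large enough to matter? Healthy hepatocytes keep nearly all this enzyme in mitochondria, so the vehicle's 35% must mostly represent carryover and preparation damage. That is seven times the treatment difference. I can't subtract it as a constant background, because acetaminophen swells and fragments mitochondria and changes how tissue homogenises, which could easily shift recovery by five points either way.

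I also wonder about timing. By 24 hours, necrotic hepatocytes will have lost enzyme into the blood, so some of what was released is missing from both fractions.

I would therefore report no figure for cytosolic release. These data show only that 40% versus 35% of activity was recovered in the low-speed supernatant. To measure release, I'd spin the fresh supernatant at about 12,000 × g for 15 minutes, ideally followed by 100,000 × g for an hour, before any freezing. I'd check that an inner-membrane marker such as COX IV is absent, then calculate cytosolic activity over total, corrected for volumes, and subtract the vehicle value. An earlier harvest, around 3 to 6 hours, with plasma collected alongside, would better capture release.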